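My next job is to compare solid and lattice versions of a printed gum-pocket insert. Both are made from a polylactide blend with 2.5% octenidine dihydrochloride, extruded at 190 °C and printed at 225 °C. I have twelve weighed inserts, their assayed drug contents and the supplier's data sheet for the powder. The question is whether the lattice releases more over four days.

The data sheet describes powder that never went through a nozzle. After such heating, octenidine can stay active yet hardly dissolve in water, so both designs could read near zero. I'll start with 2 wt% Tween 20 instead. I'll take some powder through both heating steps, measure its solubility in that medium at 37 °C, and use a volume of at least 3 × drug load / that solubility. The effect is thinly documented, so I'll also compare heated and fresh powder in water. Because Tween probably exaggerates delivery in the mouth, I'll run simulated saliva too.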